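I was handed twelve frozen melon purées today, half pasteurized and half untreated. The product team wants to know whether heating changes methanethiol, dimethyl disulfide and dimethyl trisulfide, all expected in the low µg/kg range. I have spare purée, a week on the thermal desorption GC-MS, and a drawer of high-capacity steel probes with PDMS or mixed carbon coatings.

My instinct is to grab the carbon probe, since carbon ought to retain a small volatile. But the coating is not the whole sampler. Either steel-cored type could leave me with no methanethiol peak, and a generous trisulfide peak might be partly artifact. If the steel oxidizes thiol, which is only a hypothesis, I could mistake heat-released methanethiol for trisulfide.

I will therefore use a thin SPME film for its surface and one glass-jacketed PDMS bar for extra capacity. Both need an hour at 230 °C under nitrogen, and I must schedule three hours between uses.

Each 20 mL vial gets 3 g of melon and internal standard, with the film and bar sealed in the headspace at a marked depth. I will start with 150 minutes at 40 °C. Dropping to 30 °C sounds gentler but is likely to hurt recovery and precision. I will not stir, although I cannot say that this really protects the thiol.

The devices then share one tube. My provisional program is splitless at 50 mL/min, 30 °C for 1.5 minutes, and 100 °C/min up to 240 °C for five minutes. The Tenax TA trap goes from −10 °C to 240 °C, holds five minutes, and feeds the 60 m wax column without a split.

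Reports from elsewhere are inconsistent, so my film and detector need checking first. I will run spare purée with and without 10 µg/kg of methanethiol by itself. I want a clear thiol increase and unchanged polysulfides. Then I will try times spanning 60 to 180 minutes and settle where response flattens, or before replicates spread.

Standards go in melon, from 5 to 100 µg/kg. The thiol slope may be nearly two orders of magnitude shallower than the others. From each slope S and the standard deviation σ of the lowest standard's response, I get 3σ/S for detection and 10σ/S for quantitation. Anything below 5 µg/kg needs its own spike before I report it.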